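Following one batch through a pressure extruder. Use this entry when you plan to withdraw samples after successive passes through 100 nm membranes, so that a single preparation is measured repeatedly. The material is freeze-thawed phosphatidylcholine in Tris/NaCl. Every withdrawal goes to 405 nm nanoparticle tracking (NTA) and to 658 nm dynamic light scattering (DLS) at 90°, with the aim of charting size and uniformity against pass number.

1. Keep number weighting for every NTA sample, because thin-shell intensity conversion makes these vesicles seem more uniform than DLS shows while barely reconciling the means.
2. Filter out short tracks, since they add width.
3. Apply iterative maximum likelihood, which matches DLS width better than track-by-track sizing. Start uniform, and stop when chi-squared between observed and modeled mean squared displacement histograms changes by under 1%.
4. At each pass, plot the unconverted mean with the DLS diameter, and variance/mean² with the polydispersity index, so both trends are cross-checked.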